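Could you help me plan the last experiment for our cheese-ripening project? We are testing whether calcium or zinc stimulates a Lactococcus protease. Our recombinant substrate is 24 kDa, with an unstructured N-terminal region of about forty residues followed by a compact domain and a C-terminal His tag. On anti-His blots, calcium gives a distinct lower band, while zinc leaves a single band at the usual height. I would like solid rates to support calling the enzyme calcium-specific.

Your tag sits at the opposite end from the region most likely to be cut. If zinc promotes removal of only fifteen or so N-terminal residues, the product will keep its tag and may be indistinguishable from intact substrate. Seeing a deeper cut with calcium does not exclude this, so hold off on claiming specificity.

1. Put one fluorophore on a unique cysteine at the very N-terminus. This matters most, because any cut in that tail now darkens the full-length band.
2. Clear out unreacted dye, which could hide a short peptide.
3. Sample each metal reaction over two hours, including controls without added metal, without enzyme and with inactive enzyme.
4. Run Tris-Tricine gels, keep the front, and image the complete lanes before staining.
5. Accept any product rising above the controls as activation, and check that full-length signal drops accordingly.
6. Fit the fraction of starting full-length signal to F(t) = P + (1 − P)exp(−kt), with P as the plateau, and compare initial rates, k(1 − P).

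If zinc still matches the controls, you can call it inactive under these conditions.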